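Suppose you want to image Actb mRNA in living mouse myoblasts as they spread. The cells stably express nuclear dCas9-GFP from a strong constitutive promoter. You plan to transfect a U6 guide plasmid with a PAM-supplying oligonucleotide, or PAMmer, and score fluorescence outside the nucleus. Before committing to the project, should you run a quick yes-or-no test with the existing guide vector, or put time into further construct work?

The choice follows from what a negative image could tell you.

1. Write background-subtracted cytoplasmic intensity as C = B + U + T. Here B is the signal present without guide, U is any change a guide causes regardless of its target, and T is target-dependent signal. Unloaded fluorescent dCas9 only adds background.

2. A quick test succeeds only if T stands out. In human U2OS cells with CMV-driven dCas9-EGFP, one guide cassette plus PAMmer can give no obvious labeling of abundant mRNA, whereas extra cassettes increase relocation. Insufficient loading is a likely explanation, but it is unproven. In myoblasts this is a risk to test, since dCas9 level and delivery may change the requirement.

3. A blank image therefore cannot distinguish a poor spacer from too little guide. To separate them, hold the spacer fixed and vary its dose. Build an mCherry-marked plasmid with three or six tandem U6 cassettes, and test it beside a one-cassette version. Six is not an established optimum.

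4. Extra guide might also increase U, perhaps by releasing dCas9 from nucleoli. Each copy number n thus needs its own non-targeting control, giving the estimate T(n) ≈ C(targeting, n) − C(control, n).

5. That subtraction requires matched conditions. Supply PAMmer throughout, start with 500 ng total plasmid per well of a 24-well plate, and image mCherry-positive cells at 24 hours with fixed settings.

6. Measure nuclear intensity N too. The ratio C/N can rise merely because N falls, so report both C and C/N.

7. Treat an equal rise in the control as nonspecific. If nothing rises, check delivery, PAMmer, spacer and dCas9 level. Verify any excess over control with smFISH.

Do the construct work for the first pilot, and settle on one cassette only if it gives adequate, verified labeling in your myoblasts.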